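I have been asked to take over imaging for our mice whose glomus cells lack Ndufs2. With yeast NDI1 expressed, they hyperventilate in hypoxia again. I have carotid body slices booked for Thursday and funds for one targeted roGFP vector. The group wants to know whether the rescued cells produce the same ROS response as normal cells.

The usual choice would be an intermembrane space probe, but that signal can return even when its source has changed. NDI1 faces the matrix and apparently leaks electrons there during hypoxia, turning the normal ROS fall into a rise, even alongside complex I. I will therefore order matrix roGFP. Evidence for the reversal is slim, so I will compare wild type and knockout, each with and without NDI1, taking hypoxic minus baseline F400/F484 after background subtraction. A reversible increase exclusive to NDI1 cells would tell me the rescue changes where ROS arises.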